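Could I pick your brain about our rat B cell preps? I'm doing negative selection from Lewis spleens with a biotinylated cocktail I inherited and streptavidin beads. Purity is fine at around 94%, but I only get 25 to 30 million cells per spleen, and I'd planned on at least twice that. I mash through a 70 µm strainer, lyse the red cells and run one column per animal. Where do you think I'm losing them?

My best bet is that the inherited cocktail is pulling B cells onto the column, since overdepletion gives good purity with poor yield. Your target is reasonable, as an adult Lewis spleen usually gives roughly 200 to 400 million leukocytes, a third or more of them B cells.

On the next prep, count cells before lysis (using a nuclear stain), after lysis, in the flow-through and in the retained fraction, plunged out off the magnet. Stain each for CD45RA (OX-33) and CD3, and calculate B cell numbers. Recovering 50 to 70% across the column is respectable.

- If many B cells are retained, check the cocktail for unsuitable targets, such as MHC class II or CD4, or simply too much antibody. Unlike in mice, most rat marginal zone B cells carry CD4, so anti-CD4 could explain part of your shortfall. Add HIS57 to see whether these cells (HIS57-bright) are recovered less well than follicular cells, and replace any anti-CD4 with CD3 or TCRαβ for T cells and CD11b/c for myeloid cells. Stain a cocktail-labeled aliquot with fluorescent streptavidin and OX-33 to see whether the B cells pick it up. Try twofold dilutions on 10 million cells each, keep them cold, and wash before adding beads.
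- If they are retained but unlabeled, or the column runs slowly, suspect trapping. An LS column takes about 100 million labeled cells, which one rat spleen can exceed. Refilter just before loading, split across two or three columns, and rinse each with three 3 mL washes of degassed PBS with 0.5% BSA and 2 mM EDTA, collecting everything.
- If the first count is low, cells are staying in the strainer. A rat spleen easily overwhelms one, so mince it, use two, and rinse with 20 to 30 mL until only pale capsule remains.
- If numbers fall after lysis, limit it to three to five minutes, quench generously and spin at 300 to 400 g for ten minutes. Stringy clumps carry off many cells, and DNase I in EDTA-free medium helps prevent them.

If titration doesn't rescue the yield, run half a spleen with a commercial rat B cell kit for comparison, checking that it omits anti-CD4. Positive selection with CD45RA beads is another fallback, provided your assay tolerates bound antibody.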